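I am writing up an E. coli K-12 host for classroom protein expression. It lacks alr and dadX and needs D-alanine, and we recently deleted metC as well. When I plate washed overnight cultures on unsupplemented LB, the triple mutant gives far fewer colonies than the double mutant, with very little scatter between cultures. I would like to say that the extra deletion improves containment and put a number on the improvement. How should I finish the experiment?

Your claim needs the same comparison on a medium that keeps weak-walled cells alive. LB can miss most D-alanine escapees, probably because they lyse. With osmotic protection you may see around ten times as many, and the advantage of losing metC may shrink or disappear if fragile cells escape by another route. Low scatter says nothing about a loss shared by all your plates.

First, make the protective agar by mixing equal volumes of two separately autoclaved stocks: 75 g/L brain-heart infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM magnesium sulfate. Prepare it and LB both unsupplemented and with 200 µg/mL D-alanine.

Next, wash independent cultures of the triple mutant and its double-mutant parent. Put each on both selective media, and put dilutions on both supplemented media to count viable cells. Keep the plates at 37°C until new colonies stop appearing. Verify colonies on fresh selective plates of their original medium, because LB could kill the ones you have just rescued.

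Then divide verified escapees by viable cells plated for each strain and medium. Where there are none, quote three over the cells plated as a 95% upper bound, using enough cells to bring that below your target. Report the frequencies and the parent-to-mutant ratio on each medium with confidence intervals that reflect variation between cultures. Describe each strain's containment by its higher frequency.

Do not simply multiply your existing numbers by ten. That rough size comes from few strains, and richer nutrients may explain part of it. If you publish only LB data, state that the improvement may not hold under osmoprotection.

Finally, keep the deletion even if the difference proves nonsignificant. Methionine in rich agar represses metC, so removing the gene may matter more where methionine is scarce. Check that through a separate persistence test under likely spill conditions.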